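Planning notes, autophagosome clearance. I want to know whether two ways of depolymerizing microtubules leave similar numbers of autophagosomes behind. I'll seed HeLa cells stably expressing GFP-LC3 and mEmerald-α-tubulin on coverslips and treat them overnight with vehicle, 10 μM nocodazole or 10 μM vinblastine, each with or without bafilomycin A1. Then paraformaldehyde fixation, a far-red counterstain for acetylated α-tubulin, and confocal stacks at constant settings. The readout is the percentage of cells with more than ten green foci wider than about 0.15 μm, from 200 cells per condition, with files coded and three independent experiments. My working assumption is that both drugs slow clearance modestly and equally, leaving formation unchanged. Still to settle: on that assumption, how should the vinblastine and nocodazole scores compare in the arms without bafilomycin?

I'll start with what can make a green focus. GFP and mEmerald are practically indistinguishable spectrally, so I'm counting both LC3 and tubulin. Nocodazole leaves tubulin largely soluble, giving a haze that could hide faint puncta. Vinblastine at 10 μM packs it into paracrystals within hours, and these will incorporate mEmerald-tubulin.

Could they compete with autophagosomes? Roughly, a 2 pL cell with 20 μM tubulin holds twenty million dimers. If only a few percent are tagged and half are shared among twenty crystals, each carries over ten thousand fluorophores, against perhaps hundreds to a few thousand per autophagosome. The drug won't run out, since a millilitre supplies 10 nmol against roughly 4 pmol of tubulin in 100,000 cells. I'd expect several to tens of micron-scale bodies per cell, and the 0.15 μm cutoff, already below confocal resolution, excludes none. Even five would push a cell with seven autophagosomes over the threshold. Large rods might be recognizable, but short or end-on crystals won't be, and acetylated tubulin staining won't reliably flag them all.

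Might GFP-LC3 itself stick to the crystals or aggregate? Possibly, but that would be a smaller addition to structures that are already brightly green. I also wonder about overnight exposure, which will arrest and round up many HeLa cells. Both drugs do that, so it should distort the counts without creating much of a gap between them.

So I expect vinblastine to score higher than nocodazole without bafilomycin, probably substantially, even if clearance is slowed equally. The excess would be tubulin paracrystals counted as autophagosomes. I'd use cells without green tubulin, or mCherry-LC3 with tubulin in its own channel, and count LC3 puncta per interphase cell after a few hours of treatment, excluding those on crystals. Treating cells expressing only mEmerald-tubulin with vinblastine would show the size of the false count.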